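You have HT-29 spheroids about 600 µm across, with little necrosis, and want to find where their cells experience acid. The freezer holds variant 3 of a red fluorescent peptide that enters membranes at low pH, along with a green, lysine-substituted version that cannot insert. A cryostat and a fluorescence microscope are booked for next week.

**1. Where should the active peptide be brightest after a day, and why?**

Expect the core to be much brighter than the rim. It seems natural that a membrane-binding probe such as this pH-low insertion peptide (pHLIP) would stall near the surface, but that predicts the wrong order. The likely explanation is that inserted peptide stays put, so even partial insertion accumulates over many hours. The outer 50 µm is moderately bright from adsorption. A trough follows at roughly 50-100 µm, where adsorption is lower and acidity is still too mild for much insertion.

**2. How do you map and collect the acid-exposed cells?**

Incubate intact spheroids with 2 µM pHLIP variant 3 for 24 hours, and treat a parallel set with the non-inserting K-pHLIP. Wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections through the equator, since off-center cuts can miss the core. Plot background-subtracted intensity in 20 µm depth bins. Call the region acidic where pHLIP climbs beyond the trough while the control does not. Because the dyes differ, a reasonable correction is S(d) = P(d) − K(d) × P(rim)/K(rim), with P the probe intensity, K the control intensity, and d the depth.

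To collect cells, label live spheroids with both peptides, dissociate them, compensate for spectral overlap, and sort pHLIP-positive, control-negative cells for comparison with pHLIP-negative cells. A gate on pHLIP alone would admit rim cells.

**3. What should you verify before trusting the map?**

Confirm that only the active peptide labels the core. If the core is dim, vary incubation time to test delivery and spheroid size to test acidification. Enriched oxidative phosphorylation and fatty acid metabolism transcripts in sorted cells offer indirect support. The pattern comes from one colorectal line, so locate your own boundaries. It may fail with brief labeling, other variants, or small or necrotic spheroids, and numerical pH requires independent calibration.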